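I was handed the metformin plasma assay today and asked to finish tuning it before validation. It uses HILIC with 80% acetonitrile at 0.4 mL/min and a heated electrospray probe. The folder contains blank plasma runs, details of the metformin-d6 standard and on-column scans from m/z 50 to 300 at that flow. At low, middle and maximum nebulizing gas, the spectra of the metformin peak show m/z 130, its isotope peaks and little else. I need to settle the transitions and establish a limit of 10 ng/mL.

My first decision is the precursor. A small polar amine in this much acetonitrile can end up mostly as [M+ACN+H]⁺, particularly on an unheated probe with high nebulizing gas and fast LC flow. In that case, tuning for more total signal can drain [M+H]⁺, and the adduct may be the better quantifier.

For metformin, that ion would be at m/z 171. The scans cover that mass, were taken through the column at the working flow, and show essentially only 130 across the gas range. That fits with a heated probe and settles the question. I will use [M+H]⁺ and tune normally.

1. I will collect product spectra of 130 and optimize collision energies for the usual fragments at 71 and 60. The one with better signal-to-noise in plasma will be the quantifier, and the other will confirm identity.
2. I will set up the corresponding transition from 136 for metformin-d6 and check that the internal standard contributes no meaningful signal to the analyte channel.
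3. Using a low plasma extract injected on the column, I will adjust nebulizing gas, drying gas, probe temperature and spray voltage for a strong, repeatable response over the background. Then I will save those settings for every batch.
4. I will keep the present eluent and flow, provided the peak stays well clear of the void.
5. I will prepare plasma calibrators from 10 ng/mL to the highest expected concentration and fit the area ratios of analyte to internal standard.
6. I will assess interference and matrix factors in several plasma lots, and check carryover with a blank after the top calibrator.
7. I will run replicate controls across the range on separate days. At 10 ng/mL, I need accuracy within ±20% and a CV no higher than 20%.

If those checks pass, I can write up the method with m/z 130 as its precursor.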